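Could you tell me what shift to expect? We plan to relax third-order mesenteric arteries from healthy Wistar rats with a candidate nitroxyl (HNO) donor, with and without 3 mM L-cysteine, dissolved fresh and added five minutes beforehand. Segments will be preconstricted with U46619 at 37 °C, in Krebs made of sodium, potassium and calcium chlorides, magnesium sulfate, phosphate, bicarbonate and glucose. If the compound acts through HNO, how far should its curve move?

Most people would worry about the cysteine going off, but a fresh solution added five minutes ahead leaves little time for that. I would look instead at the fact that you are identifying a short-lived molecule by whether a trap abolishes its effect, in a medium where you haven't seen the trap work. The medium has chemistry of its own. If it turns the molecule into something that is still active but escapes the trap, the response survives.

Your Krebs has nothing to bind trace metals. Copper probably oxidises HNO to nitric oxide, which relaxes arteries despite cysteine, although that explanation is unproven. So your curve may hardly move, and you could discard a real HNO donor.

In healthy rat mesenteric arteries without a chelator, 3 mM cysteine can fail to inhibit even the established donor Angeli's salt, and EDTA restores the inhibition. Include about 26 µM EDTA throughout. Run Angeli's salt beside your compound, each with and without cysteine, to confirm that this is enough. Record full curves, and count either a rightward shift or a lower maximum as inhibition. If neither donor is inhibited, the assay has failed. If only Angeli's salt is, that argues against extracellular HNO from your compound. If both are, you have support for HNO, though not proof.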